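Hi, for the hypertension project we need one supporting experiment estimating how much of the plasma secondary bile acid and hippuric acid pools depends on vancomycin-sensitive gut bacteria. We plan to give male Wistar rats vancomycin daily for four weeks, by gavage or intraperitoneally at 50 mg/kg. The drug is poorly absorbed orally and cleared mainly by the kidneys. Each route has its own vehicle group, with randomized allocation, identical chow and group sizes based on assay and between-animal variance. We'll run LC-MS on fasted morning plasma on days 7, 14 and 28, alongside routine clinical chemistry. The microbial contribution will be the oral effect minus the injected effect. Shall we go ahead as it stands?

Your randomization, matched chow and fasted morning sampling deal with the main nuisances, including dietary hippurate precursors and meal-driven swings in bile acids. Separate vehicle groups cover the stress of gavage and injection. The harder question is what the subtraction removes.

It would isolate a microbial effect if both routes had the same direct effects on the rat and only the oral route affected the bacteria. But because vancomycin is poorly absorbed, your gavaged animals will have very little systemic exposure, while the injected animals will have a great deal. You would be subtracting host effects that the oral group hardly experienced.

That matters particularly for hippurate, which is cleared largely by proximal tubular secretion, at the site where vancomycin accumulates and can cause injury. As I recall, overt nephrotoxicity in rats usually takes higher doses, so 50 mg/kg may do little harm. However, normal creatinine and urea would not exclude a modest loss of secretion over four weeks. Any resulting rise in plasma hippurate, subtracted from the oral fall, would inflate the apparent microbial contribution.

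Nor can the injected group be assumed to have undisturbed gut bacteria. Mainly renal clearance still allows a little drug to reach the intestine, and the clostridia that make secondary bile acids are sensitive to it. I can't say whether enough would arrive at this dose, but if it did, you would subtract part of the very effect you want. The two errors run in opposite directions, with no reason to cancel. Even if neither occurred, the injected arm would only add variance, since poor absorption already makes direct systemic effects of oral dosing unlikely.

I wouldn't go ahead with the subtraction, because it risks biasing the estimate while correcting for very little. Drop the two injected groups and compare oral vancomycin with oral vehicle on your existing schedule. Report the result as the net vancomycin-sensitive share of each pool, since resistant organisms will expand and may offset some of the loss.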